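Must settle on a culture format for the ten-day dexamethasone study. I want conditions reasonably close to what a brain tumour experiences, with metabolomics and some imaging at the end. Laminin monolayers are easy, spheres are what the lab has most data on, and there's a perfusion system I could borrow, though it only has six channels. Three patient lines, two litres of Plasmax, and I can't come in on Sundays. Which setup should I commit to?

Commit to laminin monolayers in Plasmax. They give you even drug exposure, straightforward imaging and the fast quenching that metabolomics needs. You lose three-dimensional gradients, but keep control of most nutrients the cells see. Six perfusion channels would only cover three lines with and without drug, leaving no replication within a run.

1. Pilot the seeding density so that vehicle wells are about 80% confluent on day ten. Measure glucose and glutamine after 48 hours at that density, because Plasmax depletes quickly. If either falls by more than about a third, use fewer cells or more medium. Serum-free glioblastoma monolayers can take up nearly all the glutamate within about 3 hours, so each feed may give only a brief pulse. This doesn't hold for every culture, so check yours at 0, 0.5, 1, 2, 3 and 6 hours, with and without drug.

2. Use six-well plates coated with 10 µg/ml laminin, with 4 ml of Plasmax plus your usual serum-free supplements. Start with 100 nM dexamethasone against matched vehicle. Check supplements for steroids, since standard B27 contains corticosterone.

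3. Run three independent experiments, each with three wells per line and condition. Those 54 wells need about 1.3 litres for seeding and five feeds, leaving enough for the pilot and small imaging and counting wells.

4. Start treatment on Monday, feed on Wednesday, Friday, Monday and Wednesday, and harvest on Thursday, exactly 24 hours after the last feed. If the pilot suggests the weekend gap is too long, add a Saturday change, which costs roughly another 220 ml.

5. At harvest, save spent medium, rinse quickly with ice-cold saline and extract on the plate with cold 50:30:20 methanol/acetonitrile/water. Include cell-free medium blanks and normalise to cell number or protein, since dexamethasone may change growth. If glutamate ran out in the pilot, measure its uptake from the early decline after the last feed, since a 24-hour sample would only reflect the supply and could hide a drug effect.

If you have a low-oxygen incubator, use about 5% oxygen throughout to get closer to brain conditions.

Spheres are the better choice if your question depends on hypoxic cores or direct comparison with the lab's existing data, or if a line won't stay attached. Save perfusion for confirming your main finding in one line.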